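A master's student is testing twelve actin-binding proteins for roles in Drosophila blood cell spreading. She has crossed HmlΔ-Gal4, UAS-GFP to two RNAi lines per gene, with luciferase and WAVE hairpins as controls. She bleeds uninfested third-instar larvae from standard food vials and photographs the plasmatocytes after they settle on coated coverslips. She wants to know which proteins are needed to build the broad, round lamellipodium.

**1. Does she need a different driver?**

No. HmlΔ-Gal4 becomes a problem when the cells being scored are lamellocytes, the large cells induced by wasp infestation, because it is off in them. A normal shape could then simply mean that the protein was never removed. That situation calls for Tep4-Gal4, which is active in both progenitors and lamellocytes and is stronger in lamellocytes than atilla-Gal4.

Her cells are plasmatocytes from uninfested larvae, where HmlΔ-Gal4 is active and is a standard choice. She should keep her crosses. Tep4-Gal4 would largely spare the very cells she wants to deplete.

**2. Is her positive control suitable?**

Yes. Plasmatocytes need WAVE and Arp2/3 to build their lamellipodia, so successful WAVE knockdown gives obviously deformed, spiky cells. Lamellocytes keep their shape after the same knockdown, which is why screens in those cells use frl, Rac2 or Cdc42 RNAi. In her assay, normal-looking WAVE knockdown cells would be a real warning to check the stocks and the cross.

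**3. How should she finish the experiment?**

She should rear all crosses at the same temperature and collect larvae of matching stage. She can let the cells spread for an hour on concanavalin A, fix them, stain with phalloidin and image every genotype with identical settings. With the genotypes hidden, she should outline isolated GFP-positive cells and calculate area and circularity, which is 4π × area / perimeter². Spiky cells will have lower circularity than round ones.

Each hairpin should be compared with luciferase RNAi across independent bleeds, treating the bleed as the replicate. A gene is a credible hit when both hairpins give the same defect. Before declaring a protein dispensable, she should confirm its loss, by antibody staining where possible, since any individual hairpin can be ineffective.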